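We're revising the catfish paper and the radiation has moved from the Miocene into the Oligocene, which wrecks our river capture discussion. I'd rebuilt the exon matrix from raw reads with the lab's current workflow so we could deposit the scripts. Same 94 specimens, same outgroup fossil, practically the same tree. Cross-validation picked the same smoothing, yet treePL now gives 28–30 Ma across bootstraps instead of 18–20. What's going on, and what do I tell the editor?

Most likely the new workflow changed your relative branch lengths. With one outgroup fossil, crown age is roughly the calibration age times the ratio of crown depth to calibrated node depth, and even sound processing can shift that ratio without changing relationships. Check for flanking introns or ragged ends retained mainly in the ingroup, which trimming to exon boundaries would fix, and for differently aligned outgroups. Next come paralogs, low-coverage errors or different handling of heterozygous sites, which call for stricter filtering and consistent base calling. Also confirm that the substitution model, rooting, calibrated node and age bounds match, and that numsites reflects the new matrix.

First run the old phylogram through your current treePL setup. If it gives 28–30 Ma, the setup is responsible. If it gives 18–20, plot new branch lengths against old. Extra length mostly at the tips suggests assembly or calling differences, stretching throughout the ingroup suggests faster sites, and shorter outgroup branches suggest lost or realigned divergent sequence. Then date both matrices using only shared exon regions, and inspect the twenty or so loci that changed most.

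Don't assume either age is right, since reference-biased calls or heavy trimming can erase real variation. Both ranges are also too narrow, because bootstraps inherit their matrix's processing and omit most calibration and rate uncertainty. Re-date under two alignments, one codon-aware, and three completeness thresholds (say 15%, 50% and 80% of genes per specimen), keeping the taxa that define the crown and calibrated nodes and cross-validating each version. If neither matrix is faulty, run MCMCTree on both, ideally adding a defensible ingroup fossil. Don't calibrate on the river capture, as that would make the argument circular.

Write to the editor now, along these lines: "While rebuilding our matrix to provide reproducible scripts, we recovered essentially the same topology but an older radiation (28–30 versus 18–20 Ma). This may affect our river capture interpretation. We request four more weeks to test alternative alignments and filters, and will report both analyses with a sensitivity range across defensible versions."

If that range spans both epochs, present river capture as a hypothesis the dates can't settle. If the older date holds throughout, a Miocene capture can't have started the radiation, but it could still explain younger splits between drainages, so check those nodes before discarding the discussion.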